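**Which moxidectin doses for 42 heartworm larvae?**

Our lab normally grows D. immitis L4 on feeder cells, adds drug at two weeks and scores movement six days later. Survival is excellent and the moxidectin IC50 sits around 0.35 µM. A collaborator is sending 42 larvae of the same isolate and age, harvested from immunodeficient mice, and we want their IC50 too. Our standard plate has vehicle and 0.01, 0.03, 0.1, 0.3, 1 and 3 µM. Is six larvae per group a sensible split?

**Best answer**

The split is reasonable, but your whole plate probably lies below the active range. Expect an IC50 in the tens of micromolar for larvae from mice, and extend the series to roughly 300 to 1,000 times your cultured value, as solubility permits.

Feeder cells keep larvae wriggling without letting them develop properly. They reach only about half the normal length, often moult incompletely and have deteriorating cuticles and guts. That frailty is the likely, though unproven, reason they succumb to so little drug. Excellent survival doesn't rule it out.

1. Put your seven groups at vehicle, 0.3, 3, 10, 30, 60 and 100 µM. The lowest dose links to your old data, while most worms go where the response is likely. Make room for 200–300 µM only if it remains in solution.

2. Before the shipment arrives, incubate the top doses in complete medium and look for precipitate. Moxidectin is poorly soluble, so describe the doses as nominal. Your vehicle control needs the highest solvent level on the plate.

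3. Run your own cultured larvae at the same time, keeping their usual low doses. Measure length and check moulting in both sets to see whether they really differ in development.

4. On day six, fit percentage immotile against concentration C as bottom + (top − bottom) × C/(IC50 + C). You need observed points above and below 50%. If none gets that high, write "IC50 greater than" your top usable dose. If the curve never levels off, label the value approximate.

The evidence behind this is sparse, so rely on the direction and rough scale, and let your paired plates supply the number. Any other drug needs its own comparison.

Finally, a high value doesn't by itself mean your isolate is resistant. Moxidectin can reduce larval numbers in an animal even when paralysis in a dish takes a great deal of it.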